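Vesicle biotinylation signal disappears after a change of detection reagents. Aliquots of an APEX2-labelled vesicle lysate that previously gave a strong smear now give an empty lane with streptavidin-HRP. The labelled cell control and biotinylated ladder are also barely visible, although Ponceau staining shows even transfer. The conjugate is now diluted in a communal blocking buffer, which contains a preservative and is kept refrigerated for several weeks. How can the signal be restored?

Make up fresh streptavidin-HRP in a buffer without preservative. The communal blocker probably contains sodium azide, which inhibits HRP. The faint biotinylated ladder and even Ponceau staining place the fault in detection, so your vesicle samples should be fine.

You can probably rescue the existing membrane. Wash it four times for 10 minutes in TBST, block for 30 minutes in fresh 3% BSA in TBST, and incubate for an hour at room temperature with conjugate newly diluted from the stock. Use your previous dilution, or start around 1:10,000 for a 1 mg/ml stock. Wash well and develop with fresh ECL. Discard the old working dilution.

If the blot stays weak, consider these causes in order:

- Inactive conjugate may be occupying the biotin on that membrane. Streptavidin strips poorly, so run a new gel.
- The communal buffer may contain milk or casein, whose biotin competes for the conjugate. BSA avoids this, ideally a biotin-free grade.
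- The conjugate stock or ECL may have failed, especially if either was also changed. Mix 1 µl of conjugate, diluted in plain TBS, with 100 µl of ECL and image it. It should glow at once. If it does not, try another HRP conjugate: a glow then implicates your stock, while continued darkness implicates the ECL.

Before using more vesicle lysate, spot labelled cell lysate on two scraps of nitrocellulose. Block and probe one in the communal buffer and the other in fresh BSA, using the same conjugate and ECL. Signal only with BSA confirms that the buffer is responsible, and takes about two hours to establish.

If you need a fallback, fluorescent streptavidin on a new blot tolerates azide and needs no substrate, although it still requires a biotin-free blocker. For routine work, freeze BSA blocker in single-use aliquots and dilute the conjugate on the day. It is also worth marking the communal bottle if it contains azide, since it will affect everyone's HRP secondaries.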